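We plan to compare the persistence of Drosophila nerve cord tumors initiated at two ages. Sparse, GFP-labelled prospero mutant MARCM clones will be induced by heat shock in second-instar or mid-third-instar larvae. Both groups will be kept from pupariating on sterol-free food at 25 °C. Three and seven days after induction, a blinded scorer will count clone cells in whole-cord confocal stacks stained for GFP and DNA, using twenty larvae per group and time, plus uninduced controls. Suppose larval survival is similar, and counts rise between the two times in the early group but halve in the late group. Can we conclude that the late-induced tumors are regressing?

We are counting GFP-positive cells, and regression means that tumor cells have disappeared, so let's see what else could halve the count. Different larvae supply each time point, but twenty per group and blinded scoring make sampling or scorer bias an unlikely source of a well-resolved twofold drop. Similar survival argues against selective host death, whole-cord stacks catch cells that move within the cord, and uninduced controls cover spontaneous clones. Lingering GAL80 would hide cells at day three, producing an apparent rise.

That leaves the label. MARCM removes GAL80 permanently, but a cell stays green only while GAL4 keeps driving GFP production. This works for tracing lineages when the driver remains active in all descendants, normally in well-fed animals developing on schedule. Here we have an unspecified driver and larvae held without sterols for days beyond normal pupariation. Four days is enough for GFP to fade considerably if its synthesis falls.

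Could the early group reassure us? Its rising counts show that the diet doesn't extinguish GFP everywhere. However, those larvae are younger at each sampling, and proliferation could mask some loss of label. More importantly, neuroblasts change with age, so late-induced cells may be likelier to become quiescent or differentiate. Differentiation would switch off a neuroblast driver, and quiescence could dim even a ubiquitous one. We could therefore lose signal specifically in the late group while the cells remain. The DNA stain won't distinguish them from their neighbors, and dormant tumor cells are exactly what a persistence study must not miss.

We can't yet conclude regression, because loss of labelling remains a credible explanation for the whole drop. We should repeat the comparison with a way to identify mutant cells independently of GAL4, such as loss of a nuclear marker carried on the GAL80 chromosome arm, and co-stain for Deadpan to see whether any remaining cells are still neuroblast-like.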